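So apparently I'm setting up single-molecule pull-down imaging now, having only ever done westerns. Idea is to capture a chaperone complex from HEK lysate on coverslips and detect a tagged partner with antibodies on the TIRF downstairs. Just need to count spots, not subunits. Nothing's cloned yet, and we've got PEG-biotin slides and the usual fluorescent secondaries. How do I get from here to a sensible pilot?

Clone the partner with 3xHA, express it at low levels, and capture the endogenous chaperone with a biotinylated mouse antibody. Detect with rabbit anti-HA and a cross-adsorbed far-red secondary. First confirm the interaction by co-IP and western.

Make tape flow channels on your PEG-biotin glass. Add 0.2 mg/ml NeutrAvidin for five minutes, then 10 nM capture antibody, cleared lysate, 10 nM primary and 2 nM secondary for about 15 minutes each, washing between steps. Lyse gently without SDS and work promptly. ATP releases many Hsp70 clients, while molybdate stabilises Hsp90 complexes.

Try tenfold lysate dilutions, aiming for a few hundred separated spots per field, and count ten fields each. Include untagged lysate and biotinylated control IgG channels, looking for at least fivefold fewer spots in both.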